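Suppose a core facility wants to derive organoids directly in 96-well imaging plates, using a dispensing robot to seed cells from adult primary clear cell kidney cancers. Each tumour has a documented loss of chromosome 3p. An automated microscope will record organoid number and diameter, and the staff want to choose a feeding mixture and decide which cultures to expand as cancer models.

**1. Why is the usual approach, feeding rich medium and expanding the fullest wells, unreliable?**
Counts include normal kidney organoids, which rich medium risks favouring.

**2. What should the robot dispense?**
From seeding onward, use medium containing EGF, which nearly all these cancers need, but lacking R-spondin1 and A83-01. Removing either reduces normal growth, and tumour organoids form without both.

**3. Which cultures should be expanded?**
After two or three passages, compare 3p loss with the original tumour. If it weakens, try picking and genotyping individual organoids. If it persists, expand the culture.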